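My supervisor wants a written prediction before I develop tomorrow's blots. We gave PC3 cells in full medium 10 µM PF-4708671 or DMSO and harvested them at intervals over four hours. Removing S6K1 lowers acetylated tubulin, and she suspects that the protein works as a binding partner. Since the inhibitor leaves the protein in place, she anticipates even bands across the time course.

The protein stays, but in what form? This inhibitor builds up Thr389 phosphorylation, the opposite of what mTORC1-suppressing stress does. If the useful binding partner is dephosphorylated S6K1, we are steadily losing it. I will therefore predict fading acetylation, although the evidence is narrow and gives me no dependable size. I will compare acetylated-to-total tubulin with DMSO at each harvest, checking that phospho-S6 drops while phospho-Thr389 climbs. Fading would not refute her idea, because we changed both activity and phosphorylation. Testing it needs rescue with kinase-dead and Thr389 variants.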